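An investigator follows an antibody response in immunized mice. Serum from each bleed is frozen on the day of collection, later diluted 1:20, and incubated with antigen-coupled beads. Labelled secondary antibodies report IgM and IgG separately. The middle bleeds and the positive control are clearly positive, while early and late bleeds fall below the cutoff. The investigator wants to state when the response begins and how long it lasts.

**1. Why might these readings make the response look too short?**

Prompt freezing preserves complement, which probably coats bead-bound antibody and blocks the secondary. Signals can be roughly two- to tenfold low. Weak bleeds slip under the cutoff, while a suppressed positive control still passes.

**2. Would further dilution solve this?**

It can recover plentiful IgG, but scarce IgM may stay undetectable at every dilution. Instead, heat serum once at 56°C for 30 minutes before diluting, and start at 1:20. Treat every bleed alike. For each isotype and dilution, set the cutoff at the mean plus three standard deviations of about 25 heated negatives, because heating can raise background.

**3. How would you know that heating helps here?**

Results differ between laboratories, so test it. Run early, peak, late and negative sera, heated and unheated, in twofold steps from 1:20 to 1:160. Suspect interference if heated divided by unheated median fluorescence clearly exceeds the ratio in negatives, or if unheated signal climbs with dilution. Keep heating only if weak positives separate better from negatives.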